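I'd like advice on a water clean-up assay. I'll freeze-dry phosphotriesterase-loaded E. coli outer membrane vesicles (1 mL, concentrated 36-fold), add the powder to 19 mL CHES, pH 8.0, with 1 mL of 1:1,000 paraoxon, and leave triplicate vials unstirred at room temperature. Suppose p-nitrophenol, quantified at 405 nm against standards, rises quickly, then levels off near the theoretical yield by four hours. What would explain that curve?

Phosphotriesterase cleaves each paraoxon molecule into diethyl phosphate and one p-nitrophenol, which is mostly in its yellow, ionised form at pH 8. Paraoxon can reach the enzyme in rehydrated vesicles, so the signal at 405 nm tracks substrate conversion. If your stock is a 1:1,000 dilution of neat paraoxon, the vials start at roughly 0.2 mM.

Could the buffer or the vesicles themselves produce that colour? Spontaneous hydrolysis at pH 8 and room temperature takes weeks or longer, so it would contribute roughly 1% or less in four hours. Native E. coli vesicles have no efficient paraoxon-hydrolysing enzyme. Neither could plausibly account for near-complete conversion on this timescale.

The curve therefore shows that the packaged enzyme remained active after freeze-drying and degraded essentially all the paraoxon, even without stirring. The rise is fast while substrate is plentiful, slows as it is depleted, and ends when it runs out. A plateau near the theoretical yield identifies substrate exhaustion, since enzyme failure would have stopped the reaction short of it.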